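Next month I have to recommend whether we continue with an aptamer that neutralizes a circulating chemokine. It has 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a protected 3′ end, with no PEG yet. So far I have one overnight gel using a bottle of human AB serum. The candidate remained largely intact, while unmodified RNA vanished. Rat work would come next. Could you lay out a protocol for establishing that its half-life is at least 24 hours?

Base the recommendation on how your candidate compares with a proven aptamer across several sera. The same molecule can last over ten times longer in one human serum than another, so a 24-hour verdict may depend on which bottle you bought. Unmodified RNA cannot reveal this because it disappears quickly in almost all of them.

1. Collect at least three independent human sera that have not been heat-inactivated, and do not pool them. Add rat serum to inform the animal work only.

2. Obtain a clinically validated comparator with related chemistry. Pegaptanib's oligonucleotide, end-protected and PEG-free, suits your molecule.

3. Find which human serum degrades the comparator fastest, and freeze aliquots for later designs.

4. Set up both aptamers in parallel in every serum at 37 °C, with the same concentration and serum percentage. For time zero, quench the serum first and then add aptamer.

5. Withdraw and quench samples after 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. The early points matter because decay may finish within hours. Shift the times if needed to bracket each half-life.

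6. Measure the intact fraction by denaturing PAGE and fit exp(−kt). The half-life is 0.693/k. Where over half survives, report a lower bound.

7. Tabulate candidate half-life divided by comparator half-life, serum by serum. If both stay intact, ranking them requires a more active serum.

8. Recommend continuing if the ratio is at least one in reactive serum and survival in ordinary sera suits the intended treatment. Recommend redesign if the candidate is reproducibly worse. Repeat narrow results independently, and verify that surviving aptamer binds the chemokine.

The schedule and decision rule have little validation, and a small panel cannot show how common reactive sera are. Pegaptanib is also given into the eye, so beating it does not demonstrate systemic suitability. You will still need to measure circulation time in vivo, where the kidneys contribute to clearance.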